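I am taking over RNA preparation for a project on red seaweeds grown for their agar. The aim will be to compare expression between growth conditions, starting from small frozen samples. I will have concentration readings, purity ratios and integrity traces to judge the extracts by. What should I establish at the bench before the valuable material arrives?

I would normally see a polysaccharide-rich tissue and make up CTAB. Here that could be expensive. In *Gelidium vagum* and *Gracilariopsis longissima*, CTAB with lithium chloride recovers only around a quarter, or less, of what phenol-free guanidine and a silica column recover, and its RNA is more degraded. My first choice is therefore the standard RNeasy Plant Mini kit, with DNase afterwards.

I should not assume that every agar producer behaves alike, as the mechanism is still in question. Nor should I extend this to any browns that come along, for which I would begin with phenol-free CTAB.

For an unfamiliar species, I will split one frozen powder into six equal portions and give each method three. I want more than 1 µg of clean RNA after DNase and a 28S/18S ratio no lower than 1.0. If both manage it, consistent integrity decides, followed by convenience.

If the project turns out to have a CTAB protocol that already supplies enough clean, intact RNA, I will keep it. Otherwise, I am starting with guanidine and the column.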